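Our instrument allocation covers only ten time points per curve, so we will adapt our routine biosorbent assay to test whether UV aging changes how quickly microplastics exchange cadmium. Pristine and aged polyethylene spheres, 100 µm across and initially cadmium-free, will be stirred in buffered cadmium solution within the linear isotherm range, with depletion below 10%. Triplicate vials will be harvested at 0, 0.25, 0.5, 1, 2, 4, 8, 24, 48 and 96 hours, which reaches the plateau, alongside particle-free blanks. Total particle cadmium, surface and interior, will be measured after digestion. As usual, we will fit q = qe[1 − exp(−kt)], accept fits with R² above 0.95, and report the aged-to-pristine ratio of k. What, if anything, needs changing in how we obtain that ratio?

The design handles several concerns well. Low depletion keeps the bath nearly constant, the linear isotherm excludes site saturation, and blanks reveal losses to the vials. The buffer may complex cadmium, but does so in both arms. Polyethylene floats and oxidation improves its wetting, so unequal immersion could masquerade as faster exchange, which deserves attention.

The larger question is what k represents. The biosorbent equation treats each particle as one compartment with one rate. These spheres, however, offer both a surface and an interior reached by diffusion, and digestion adds the two together. If both materials followed the same curve shape on different timescales, the error from using an exponential would largely cancel in the ratio.

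UV aging gives reason to doubt that cancellation. Besides any effect on transport, it creates oxygen-containing binding groups concentrated near the surface, so it should enlarge the share of cadmium bound almost immediately. Suppose the slow process has a ten-hour time constant in both materials, while the immediate share rises from 10% to 50%. The time to reach 63% of the plateau drops from about nine hours to three. A single exponential would report substantially faster exchange although neither process had accelerated. Fitting qe separately removes differences in total capacity, but not in this division, and an R² above 0.95 can conceal systematic misfit in a rising curve.

The ten time points need not change, since the early ones constrain the fast share and the late ones fix the plateau. The analysis should change. Fit each material with an immediate surface term plus diffusion into a sphere of radius 50 µm, which needs only three parameters and suits the clean starting particles and constant bath. Report the aged-to-pristine ratio of apparent D/r² with its confidence interval, and give the surface fractions separately in place of the k ratio. Confirm that both materials stay immersed during stirring, and if uptake is nearly complete by 15 minutes, report only a bound on that rate.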